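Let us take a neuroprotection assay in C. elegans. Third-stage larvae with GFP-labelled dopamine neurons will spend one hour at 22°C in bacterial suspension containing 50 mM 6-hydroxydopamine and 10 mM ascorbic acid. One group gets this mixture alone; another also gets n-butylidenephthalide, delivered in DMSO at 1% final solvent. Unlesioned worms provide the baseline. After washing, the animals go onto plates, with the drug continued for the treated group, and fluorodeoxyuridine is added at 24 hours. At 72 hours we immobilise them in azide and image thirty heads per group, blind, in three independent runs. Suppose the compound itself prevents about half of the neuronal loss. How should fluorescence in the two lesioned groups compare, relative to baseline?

Let's start with what dims the heads. The dopamine transporter carries 6-hydroxydopamine into the neurons, where it oxidises to quinones and generates superoxide and peroxide. As processes and cell bodies degenerate, we lose their GFP, so fluorescence roughly tracks the surviving neuronal material.

Our lesioned groups differ in solvent as well as drug, so we should ask whether DMSO could shift the result. At 1% it is about 140 mM, and it scavenges hydroxyl radicals, which sounds substantial beside 50 mM toxin. But those radicals react almost immediately with whatever is nearby, so inside a neuron DMSO must compete with concentrated proteins and metabolites. It also does little to remove quinones, superoxide or peroxide. To mimic our drug, it would have to prevent half the damage through that one limited route, which is unlikely.

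Could it instead worsen the lesion by letting more toxin in? Strong permeabilisation generally needs much higher concentrations, worms tolerate an hour at 1% well, and entry into the neurons still depends on the transporter. We would expect a small shift at most. Matching DMSO across groups is an easy way to tidy the attribution, but it doesn't change our prediction.

So we expect both lesioned groups to fall below baseline, with the treated worms about halfway between the toxin-only and unlesioned animals. If we set baseline at 100 and the toxin alone leaves, say, 40, the treated group should read about 70, with correspondingly more intact dendrites and cell bodies.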